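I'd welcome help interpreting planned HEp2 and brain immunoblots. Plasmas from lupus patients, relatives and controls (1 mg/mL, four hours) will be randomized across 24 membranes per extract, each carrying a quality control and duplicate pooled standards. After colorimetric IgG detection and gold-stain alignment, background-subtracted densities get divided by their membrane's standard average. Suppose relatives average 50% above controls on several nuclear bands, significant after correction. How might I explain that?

I'll follow the IgG from plasma to final number. If 1 mg/mL means total protein, relatives with more IgG would load more antibody. Explaining this result would take roughly 50% more IgG, which is unlikely in generally healthy relatives and would lift most bands on both extracts.

Next the antibody binds transferred antigen and generates colour, and both steps vary between membranes. Dividing by the standards removes overall differences, though it can leave band-specific transfer effects. To create this excess, those would have to favour relatives consistently. Randomization across 24 membranes makes that unlikely, so they should mainly add scatter, which the quality control will reveal. Saturated colour would tend to shrink the difference.

Finally, the density is assigned to a band, which may contain several comigrating proteins. That limits antigen identification but leaves the group comparison intact.

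I'd read this as a real increase in IgG autoreactivity among relatives, most plausibly a familial, subclinical weakening of tolerance to nuclear antigens. Shared genes, shared environment or both could contribute, and it doesn't mean these people will develop lupus. I'd look at whether patients show the same bands more strongly and whether the rise is widespread among relatives, then identify the targets with purified antigens.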